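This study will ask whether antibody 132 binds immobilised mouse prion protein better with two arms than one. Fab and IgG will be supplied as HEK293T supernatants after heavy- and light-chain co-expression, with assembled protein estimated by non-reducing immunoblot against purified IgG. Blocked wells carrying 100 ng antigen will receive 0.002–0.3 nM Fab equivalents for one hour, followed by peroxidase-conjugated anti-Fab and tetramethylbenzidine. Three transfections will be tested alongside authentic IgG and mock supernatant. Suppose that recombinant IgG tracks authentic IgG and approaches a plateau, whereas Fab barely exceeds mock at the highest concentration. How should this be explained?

Let's follow the Fab out of the cell. We get assembled Fab, but also free light chain and light-chain dimers. The dimers run near Fab on a non-reducing blot, so we could count them as product and load less Fab than we think. How much would that need to matter? If IgG nears its plateau by 0.3 nM while Fab is barely detectable, we have a gap of roughly tens of fold or more. Nearly all of the Fab band would have to be something else. A severalfold overestimate is plausible, but that would still leave a clear gap.

Now we enter the well. The 100 ng of antigen is roughly 4 pmol, against about 0.03 pmol of binding sites in an assumed 100 µl. Even with incomplete coating, stray light chains are unlikely to block it, and recombinant IgG matching authentic IgG argues against interference from the supernatant.

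Then we wash and detect. A Fab that releases its antigen is lost, whereas an IgG can hold on with its second arm and rebind on the densely coated surface. Anti-Fab might recognise the two forms somewhat differently, but with Fab equivalents matched, we would expect only a small factor from that.

So the best explanation is avidity: one arm of 132 binds too weakly or briefly to register at these concentrations, while two arms hold it on immobilised prion protein. We shouldn't call the Fab inactive or quote an exact enhancement. For that number, we would titrate purified Fab to much higher concentrations.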